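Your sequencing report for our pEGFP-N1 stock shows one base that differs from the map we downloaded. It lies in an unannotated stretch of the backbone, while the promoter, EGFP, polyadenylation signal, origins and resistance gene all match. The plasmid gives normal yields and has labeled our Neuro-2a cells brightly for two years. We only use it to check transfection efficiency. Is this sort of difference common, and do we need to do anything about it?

Yes, this is common, and you don't need to do anything about it. Keep using your stock.

Downloaded maps of older vectors were often assembled from the sequences of their component parts, so whole-plasmid sequencing regularly turns up small differences. Yours could be an error in the map, a harmless change picked up during propagation or a sequencing miscall, particularly if it is a nanopore read through a run of identical bases or a bacterial methylation site.

It isn't worth finding out which, because none would change how you use the plasmid. The elements needed for expression, replication and selection all match, and two years of normal yields and bright Neuro-2a cells show directly that it does its job. There is no reason to correct the base, resequence or buy a replacement, and your earlier transfection efficiency measurements stand.

If you like, save the reported sequence as your lab's map, with a note of the difference, so that the next person to sequence it doesn't wonder about the same base.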